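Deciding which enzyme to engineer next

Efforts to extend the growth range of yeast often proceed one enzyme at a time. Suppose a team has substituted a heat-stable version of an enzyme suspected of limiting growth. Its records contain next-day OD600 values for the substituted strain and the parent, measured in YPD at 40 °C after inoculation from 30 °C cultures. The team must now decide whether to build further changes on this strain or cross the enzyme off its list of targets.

The telling detail is that these cells had been away from 30 °C for only one day. A useful substitution can show no effect that early, or even on the second day, so these records cannot eliminate the target. Both strains may still be benefiting from proteins and membranes assembled before the shift. That account remains a hypothesis, and the duration of the delay must be found for each new strain. Trimming early time points or holding a stationary culture longer does little to dilute old material. The decision needs about a week of repeated regrowth.

1. Select a temperature that hinders the parent without stopping it, usually around 40 °C for laboratory S. cerevisiae, and maintain it within 0.5 °C. Under greater heat, several enzymes may fail together and conceal the value of fixing one.
2. Pick five colonies of each strain into YPD at 30 °C. Never pool their descendants.
3. Inoculate each into 20 mL of YPD at OD600 0.1, and incubate at the selected temperature and 200 rpm.
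4. At each 24-hour mark, note the density and begin a fresh flask at 0.1. The inoculum volume equals 0.1 × final volume / measured OD600.
5. Schedule seven passages regardless of how the opening ones look. Plot all the endpoints, adding passages until both strains' trends are flat.
6. Take one average per lineage from a predetermined window of stable growth, such as the closing three passages, and compare strains with a two-sided Welch's t-test. Successive readings from one lineage are not separate replicates.

Build on the substituted strain if its advantage recurs from passage to passage in independent lineages. An abrupt improvement in just one lineage points to a spontaneous mutation and calls for retesting with independent transformants. Run the same series at 30 °C before attributing the gain specifically to heat tolerance, and collect a late-passage growth curve if the next design depends on growth rate, since endpoints also reflect lag and yield. Lower the enzyme's priority only if the strains remain alike after growth has stabilised.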